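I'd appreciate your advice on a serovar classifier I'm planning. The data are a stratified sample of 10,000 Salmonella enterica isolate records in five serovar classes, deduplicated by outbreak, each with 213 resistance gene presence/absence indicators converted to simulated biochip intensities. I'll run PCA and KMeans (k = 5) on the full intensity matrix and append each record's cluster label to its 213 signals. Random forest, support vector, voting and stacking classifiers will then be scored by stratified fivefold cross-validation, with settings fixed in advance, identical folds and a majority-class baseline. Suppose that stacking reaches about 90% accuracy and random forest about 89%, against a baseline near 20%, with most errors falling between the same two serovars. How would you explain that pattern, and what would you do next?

The information begins in each isolate's genome. Reducing it to 213 resistance indicators leaves behind the O and H antigen determinants that define serovar, so prediction depends on associations between lineage and resistance genes. Two serovars that are closely related, share plasmids or carry few acquired genes can become indistinguishable here. Conversion to simulated intensities adds no biological information, provided that it ignores serovar, and any simulated noise blurs the profiles further.

PCA and KMeans then compress those signals into one extra label. Because validation records help to position the clusters, some information crosses the fold boundary. To inflate accuracy materially, however, that label would need to convey something unavailable from training data. The clustering never sees serovars, five centroids fitted to 8,000 records should generally resemble those fitted to 10,000, and the classifiers already have all the underlying signals. Any inflation is probably a fraction of a point, far too little to explain a 70-point gain.

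At scoring, related isolates could fall on both sides of a split. Outbreak deduplication removes the most obvious repeats, although persistent clones remain, so the estimate applies to populations resembling this collection. With balanced classes, about 1,000 errors concentrated among the pair's 4,000 records imply partial separation of those two and very good separation of the rest.

The likeliest explanation is that resistance profiles carry real serovar information, with both models approaching a limit set by overlap between two serovars. Stacking's extra point offers little practical reason to prefer it to random forest. The next step is to count identical binary profiles shared by the confused pair, estimate the resulting accuracy ceiling, and add antigen or lineage markers if overlap accounts for the errors. Clustering can be moved inside the folds with little expected change, and independent isolates on a physical chip are needed before claiming assay performance.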